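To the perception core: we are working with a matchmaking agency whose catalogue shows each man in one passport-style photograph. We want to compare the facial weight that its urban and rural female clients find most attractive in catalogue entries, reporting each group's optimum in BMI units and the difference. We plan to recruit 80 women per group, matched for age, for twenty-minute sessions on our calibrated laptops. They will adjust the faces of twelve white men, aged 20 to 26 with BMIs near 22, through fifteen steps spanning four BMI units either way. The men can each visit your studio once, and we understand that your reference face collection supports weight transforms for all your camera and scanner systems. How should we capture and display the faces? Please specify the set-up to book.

My first temptation is a 3D scan, since weight changes the depth of the cheeks and jaw, and a rotating head shows more of that than a photograph does. But the question concerns attractiveness in catalogue entries, and clients see one passport-style picture. A rotating model would add profile information and rendering cues that they never get, so its optimum might not transfer. The limited information in a photograph is part of what is being judged.

Can I still report BMI units from a flat image? The reference collection supports weight transforms for every system, so scanning has no calibration advantage. Camera distance does alter apparent facial width, and a mismatch with the reference photographs could shift the scale, but using the same standard portrait system as that collection takes care of it.

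I also wonder whether the urban and rural women would be seeing anything different. They get the same twelve men on calibrated laptops and are matched for age, so I find no equipment difference masquerading as preference. Familiarity with computer-rendered heads might vary between them, whereas all are clients of an agency that uses photographs.

The range runs from about BMI 18 to 26, in increments of roughly 0.6. Averaging across twelve faces and eighty women can resolve differences smaller than one step. A group preferring something above 26 would hit the limit, but nothing stated leads me to expect that, and a scanner would not help. Twelve adjustments fit comfortably into twenty minutes, and one visit per man is ample.

I am confident in booking the standard 2D camera set-up, with one frontal, neutral, evenly lit colour photograph per man, framed like a catalogue entry. Each will be transformed using the matching 2D reference faces and displayed as a single still image adjustable through the fifteen steps.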